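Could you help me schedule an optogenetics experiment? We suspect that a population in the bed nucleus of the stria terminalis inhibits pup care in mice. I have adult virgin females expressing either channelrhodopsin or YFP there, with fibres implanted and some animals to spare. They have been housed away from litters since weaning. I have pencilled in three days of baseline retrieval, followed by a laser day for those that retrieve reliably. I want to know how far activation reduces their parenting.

Drop the baseline days and the selection of retrievers. A virgin learns to parent while you test her. With perifornical urocortin-3 neurons, even one unstimulated first encounter can establish care that stimulation no longer overrides. If your circuit behaves similarly, your schedule could erase a real effect. Counterbalancing would still put half the cohort at risk.

The evidence comes from few animals in that one circuit, so use your spare females to pilot both laser-first and laser-second orders. Plan the main experiment as follows.

1. Habituate the females to the room and tether without pups. Their first encounter must happen under stimulation.
2. Run three sessions a day apart, with the laser ON, OFF, then ON. Give the YFP females identical light in the identical order. About fifteen per group is a reasonable starting point.
3. Put two pups, one to four days old, opposite the nest in the home cage. Allow five minutes from first snout contact, then remove them promptly. Stop at once if a pup is bitten.
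4. Record pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Keep non-retrievers and treat their latencies as censored.
5. Test the group-by-session interaction. Suppression should appear mainly in session three, when controls have improved and stimulated females worsen. Carry on even if session one looks unremarkable, and do not rely on an overall group difference.
6. Confirm that controls did improve, and that locomotion, expression and fibre placement do not explain the result. Compare the groups during OFF as well, since lingering suppression would shrink the contrast with the last session.

When you write this up, state that the design cannot separate the acute effect of light from the cumulative effect of repeated stimulation.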